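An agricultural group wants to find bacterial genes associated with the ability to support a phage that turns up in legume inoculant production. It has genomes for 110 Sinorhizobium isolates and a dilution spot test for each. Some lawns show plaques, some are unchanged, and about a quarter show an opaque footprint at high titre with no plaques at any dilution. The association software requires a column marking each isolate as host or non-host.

The right entries follow from how a spot develops. A dilute drop deposits scattered particles, and each becomes visible only if repeated infections spread far enough before the lawn matures. Plaques thus prove replication, but slow replication or poor spread can leave none.

A concentrated drop affects many cells at once. Productive infection can leave a footprint, as can lysis from without, abortive infection, depolymerases or bacteriocins. Hosts and non-hosts can therefore give identical plates. Marking all these isolates negative may put true hosts in the comparison group and blur the gene associations. Marking them all positive makes the opposite error.

What separates them is the production of new phage, which leads to this procedure.

1. Sort the results into plaques, zone only and no effect, calculating efficiency of plating only from countable plaques.
2. Remove the need to spread through agar by infecting each zone-only isolate in exponential-phase broth culture. Progeny must stand out above the input, so use about 0.1 phage per cell and measure the starting titre.
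3. Shake for 24 hours at a suitable temperature, such as 28 °C. Run cell-free phage to track changes without a host, the propagation strain with phage to confirm activity, and the isolate alone to reveal resident phages.
4. Remove the cells and count on the propagation strain, where progeny can form plaques.
5. Compute A = log10(final titre / starting titre). No net change gives zero, and a hundredfold gain gives two. Require a rise beyond titration error and any cell-free change in at least two independent experiments, each duplicated, and repeat borderline cases.
6. Enter amplifying isolates as hosts identified in broth. Record the others as showing no amplification under these conditions, and leave untested zone-only isolates as missing.

Hosts are likely to be a minority of this group, but the evidence is too narrow to predict the fraction. The association needs each isolate's own result in any case.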